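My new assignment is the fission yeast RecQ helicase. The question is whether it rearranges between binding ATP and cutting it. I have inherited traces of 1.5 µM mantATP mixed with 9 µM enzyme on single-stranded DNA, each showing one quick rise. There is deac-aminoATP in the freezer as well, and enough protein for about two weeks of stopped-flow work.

I cannot count steps from these traces yet. If mantADP escapes promptly after cleavage, its dimming could offset the brightening from a slow rearrangement.

The protein should go first on measuring how both diphosphates bind enzyme-DNA. I will fit kobs = kon[diphosphate] + koff, verify koff by ADP chase, and compute Kd = koff/kon. Since occupancy is about [E]/([E] + Kd), I want a Kd near 1 µM or lower for 90% retention. The better-retained analog wins, provided it is cleaved and binds several times faster than the next step.

I will keep the sixfold enzyme excess, saturate with DNA, and compare the endpoint with a diphosphate-only mix. Quench-flow and a phosphate biosensor follow, though equal rates cannot reveal order. That takes matching labeled ATPγS, shown to be uncleaved over the recording. A persisting phase supports an earlier rearrangement, if its rate saturates with enzyme and a single isomer also gives it.

Should only one dye show the phase, masking remains unproven, since the dyes may sense different motions.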